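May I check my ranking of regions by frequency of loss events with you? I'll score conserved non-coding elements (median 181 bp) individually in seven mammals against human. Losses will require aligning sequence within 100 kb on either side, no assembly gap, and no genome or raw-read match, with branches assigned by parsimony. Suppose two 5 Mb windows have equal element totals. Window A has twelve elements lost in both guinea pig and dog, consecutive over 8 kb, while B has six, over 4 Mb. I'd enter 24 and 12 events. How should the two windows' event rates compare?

Scoring elements individually measures how many are missing, whereas an event rate requires the number of mutations that removed them. The flank rule is meant to establish orthology, but by accepting anchors up to 100 kb away, it also lets every element within one deletion pass as a separate loss. The gap and read filters confirm absence without separating events, and parsimony assigns branches without merging neighbours.

This matters greatly in A. Twelve consecutive elements within 8 kb can be removed by one ordinary deletion, which is far likelier than twelve separate losses repeated in two lineages. A twofold overcount would erase A's lead, and the likely overcount is twelvefold. In B, the six elements are spread across 4 Mb. Retained sequence within 100 kb of each rules out a single deletion spanning them all, so they are probably separate events unless some lie close together.

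Shared absence might also reflect a single ancestral loss. However, guinea pig is closer to human than to dog, so an element present in human and ancestral to these mammals must have been lost separately in the two lineages. Retention in horse, cow or an outgroup would confirm that ancestry, making the factor of two reasonable.

The entries should therefore be about 2 events for A and 12 for B. With equal window sizes and element totals, B has roughly six times A's event rate, reversing the proposed ranking. Merge adjacent losses on the same branch whenever no retained orthologous sequence separates them, and inspect the breakpoints in each species. Surviving sequence between A's elements would raise its count, but about six deletions per lineage would be needed just to tie. Keep 24 and 12 only as counts of element losses.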